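"The sequence type matches, so our strain colonised the mice." That inference can be entirely wrong. Purchased animals may already harbour Staphylococcus aureus that is identical at the seven genes used for routine typing, and the newcomer then receives credit for the residents' growth.

Chromatin pulldowns invite a similar mistake. Proteins recovered better with an enhancer's histone mark than with a promoter's are listed as enhancer binders. But repressed promoter regions carry a little of each mark, and some of their proteins slip onto the list.

Neither criterion belongs exclusively to the thing that it is used to name.

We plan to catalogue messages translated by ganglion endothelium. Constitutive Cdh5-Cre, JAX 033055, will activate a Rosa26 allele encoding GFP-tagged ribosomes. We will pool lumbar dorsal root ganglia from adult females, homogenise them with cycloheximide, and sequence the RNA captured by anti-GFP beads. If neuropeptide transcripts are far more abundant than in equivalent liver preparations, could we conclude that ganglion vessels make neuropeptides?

Everything captured is being assigned to one source on the strength of one criterion. Any second source will lend its properties to the first.

- The ribosome tag matches the sequence type or histone ratio.
- Endothelium matches the introduced strain or true enhancers.
- Sensory neurons match the residents or repressed promoters.

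Ordinary neuronal transcripts could thus become a false vascular specialisation, reproduced in every replicate.

This driver recombines in nearly all dorsal root and nodose neurons, while leaving sympathetic stellate neurons untouched. The explanation is probably temporary embryonic promoter activity. The evidence comes from one Rosa26 allele, but assume that yours behaves likewise until checked.

Bacterial colonies can be retyped individually, whereas homogenising destroys cell identity, so check intact sections first. Stain ganglia from several adults for GFP, NeuN and CD31. Then repeat the capture with Tie2-Cre (JAX 008863), which spares dorsal root ganglion neurons, confirming endothelial tagging in both crosses. Since both drivers also target blood lineages, locate any surviving candidates in stained vessels before calling them endothelial.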